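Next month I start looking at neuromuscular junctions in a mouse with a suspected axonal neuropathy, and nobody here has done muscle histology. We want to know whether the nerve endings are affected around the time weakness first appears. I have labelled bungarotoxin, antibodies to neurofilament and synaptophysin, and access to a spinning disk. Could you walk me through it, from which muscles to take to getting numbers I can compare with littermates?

I'd use whole mounts of the hindfoot lumbricals, which are thin and supplied by long, vulnerable axons. Add transversus abdominis as a proximal comparison. Start with about six mice per genotype at weakness onset, using sex-matched littermates, and practise on spare animals first.

Dissect in PBS, pin at resting length and fix in 4% paraformaldehyde for 15 minutes. Remove connective tissue carefully, since it blocks antibody penetration. Permeabilise in 2% Triton for 30 minutes, then block for an hour in 4% BSA with 1% Triton.

Incubate with both primaries overnight at 4°C, starting around 1:200. Wash well, add secondaries and bungarotoxin (1 to 2 µg/ml) for two hours, then wash and mount. Put both neuronal markers in one channel so that axon and terminal appear continuous. Mouse primaries may need isotype-specific secondaries to reduce background.

Collect stacks at 40x with 0.5 to 1 µm steps, choosing fields by bungarotoxin alone. Score about 100 endplates per muscle, blinded, as fully innervated (over 80% covered), partial or vacant, noting swellings and sprouts. Check vacant endplates against stained neighbours at the same depth, because poor penetration mimics denervation.

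Compare percentages with the mouse as your n. If innervation looks normal, measure terminal area and overlap with NMJ-morph in Fiji, and consider nerve conduction studies, since weakness can precede structural loss.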